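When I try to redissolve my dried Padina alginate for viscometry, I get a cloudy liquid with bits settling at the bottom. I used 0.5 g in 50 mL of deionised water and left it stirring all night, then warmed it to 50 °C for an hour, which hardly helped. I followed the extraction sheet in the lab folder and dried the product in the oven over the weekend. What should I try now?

My best bet is leftover calcium. Padina is calcified, so a standard acid wash can be used up by its carbonate, leaving insoluble calcium alginate. Check the pH, then split the suspension into three, keeping one portion as a control.

1. For calcium, add EDTA (pH 8) to about 20 mM and stir for an hour. Clearing points to calcium.
2. If the pH is below about 4, you probably have unconverted alginic acid. Bring the second portion to pH 7 to 8 with dilute sodium carbonate, and it should dissolve.
3. If neither works, suspect seaweed debris or overdried polymer. Debris stays brown or fibrous, while overdried grains swell into translucent lumps. Centrifuge at about 10,000 g for 20 minutes and keep the supernatant.

Treat the batch with whichever works, centrifuge, dialyse against 0.1 M NaCl and then water, and freeze-dry. Reweigh for viscometry, since your present solution is below its nominal 1%, and measure in 0.1 M NaCl.

If your sheet extracts with only very dilute acid or alkali and then precipitates with calcium chloride, much of the solid may not be alginate. Those conditions can leave most of it in the seaweed, and calcium brings down other material too. In that case, measure mannuronic acid, guluronic acid and fucose in a hydrolysed portion before trusting the viscosity.

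If little dissolves, or the oven was much above 60 °C, extract afresh, because prolonged heat shortens the chains and lowers viscosity. Wash the milled seaweed in changes of 0.1 M HCl until fizzing stops and the pH stays near 2, then rinse. Extract with 2% sodium carbonate, centrifuge before precipitating with ethanol, and dry at 40 °C or below.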